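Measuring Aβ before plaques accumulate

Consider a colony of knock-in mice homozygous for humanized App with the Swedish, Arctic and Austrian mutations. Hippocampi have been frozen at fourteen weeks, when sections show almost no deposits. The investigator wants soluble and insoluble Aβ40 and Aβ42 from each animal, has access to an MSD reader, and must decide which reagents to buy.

The panel comes with either 6E10 or 4G8 detection. An epitope map favors 6E10, since the Arctic substitution falls where 4G8 binds. Nevertheless, 4G8 is the better first purchase for this tissue. Binding can survive a substitution, and sensitivity also reflects background, accessibility and the peptide forms present. The preference rests on one laboratory's word and its margin is unknown, so test both kits on identical pools when possible.

Homogenize in Tris-buffered saline, centrifuge at 100,000 g for one hour, and extract the pellet for three hours in 5 M guanidine. Titrate from undiluted soluble extract and from 1:20 guanidine extract, matching guanidine in the standards (250 mM at 1:20). For each peptide separately, prefer the kit that remains quantifiable furthest down the series with acceptable linearity and spike recovery.

Good sensitivity does not guarantee accurate concentrations. Give Aβ42/Aβ40 as well, since any detection factor shared by the two peptides divides out, and calibrate with matching synthetic peptides before comparing absolute amounts across genotypes.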